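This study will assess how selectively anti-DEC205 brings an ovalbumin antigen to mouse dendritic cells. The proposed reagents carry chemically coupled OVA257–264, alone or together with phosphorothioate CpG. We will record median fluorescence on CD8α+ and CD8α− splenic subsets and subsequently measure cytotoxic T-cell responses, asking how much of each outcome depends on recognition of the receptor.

The primary comparison will be between each conjugate and an isotype with identical cargo, within each subset. Signal above unstained cells is insufficient, since the peptide and CpG each confer DEC205-independent binding that persists on ice. All staining will use 30 nM reagent on ice, with bare antibody as the reference pattern.

We will add a genetic fusion of full-length ovalbumin, which lacks the peptide effect. Its CpG-coupled form will be analysed separately because the oligonucleotide restores off-target binding.

Competition samples will receive one of three reagents 15 minutes ahead: unlabelled anti-DEC205 at 100 µg/ml, free unmodified peptide at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Binding will count as selective when the isotype is at background and antibody blockade is complete. Failed competition of a CpG conjugate will not exclude a route, and we will not infer which surface molecules bind the cargo.

No construct will be dropped for staining alone, which does not reliably forecast priming. We will attribute a priming benefit to targeting only where the construct outperforms its own isotype in vivo.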